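How can a search work smoothly and still miss what you wanted? In metabolite mass spectrometry, an intensity filter can retain the main ions while deleting their weaker relatives. The peak list looks healthy, yet the software cannot assign masses, because it needs those relatives to do the calculation.

Or consider mobile DNA elements that drag neighboring sequence to new sites. If you insist that the dragged piece be thirty bases long, you reject real pieces of nine or ten, and underestimate how often this happens. Both rules describe the easy examples and are then imposed on everything.

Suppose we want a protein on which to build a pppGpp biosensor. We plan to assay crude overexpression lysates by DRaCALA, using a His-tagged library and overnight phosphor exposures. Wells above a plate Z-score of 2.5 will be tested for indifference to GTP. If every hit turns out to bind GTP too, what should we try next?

Look at who was allowed into the second test. A fixed admission score leaves subtle positives outside, so failure among those admitted says little about the rest. Our Z cutoff is the intensity or length rule, and the selective protein is the faint ion or short segment. GTP binders probably bury it in background and plate variation. We might abandon a library that contains our sensor.

Relaxing the rule helps in those other fields. Here we have a chemical option, though its yield is uncertain. Go back to the whole library, rejects included, and screen with 100 µM unlabeled GTP alongside the competitor-free pass. Calculate fresh Z-scores for each plate and condition. Pursue wells that stay or newly rise above 2.5 with GTP, then test the purified proteins against the millimolar GTP that a sensor would meet in cells.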